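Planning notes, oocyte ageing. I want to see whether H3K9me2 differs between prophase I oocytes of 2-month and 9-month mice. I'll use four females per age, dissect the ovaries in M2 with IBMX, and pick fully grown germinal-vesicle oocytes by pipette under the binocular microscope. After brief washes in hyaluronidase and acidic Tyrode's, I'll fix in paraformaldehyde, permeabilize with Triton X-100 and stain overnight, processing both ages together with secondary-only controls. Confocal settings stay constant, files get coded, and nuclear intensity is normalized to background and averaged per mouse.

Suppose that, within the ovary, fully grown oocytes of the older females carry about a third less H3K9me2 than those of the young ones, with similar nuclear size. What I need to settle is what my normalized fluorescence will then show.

With fixed settings and an unsaturated detector, background-corrected staining roughly tracks H3K9me2 concentration, and similar nuclear sizes make that a fair measure of amount. Could picking or washing create an age difference? Picking selects fully grown oocytes, which are exactly the population in question, and IBMX holds them in arrest. The washes act on cumulus and zona for minutes, are shared by both ages, and are unlikely to shift a chromatin-bound methyl mark appreciably.

The older oocytes should therefore show lower nuclear fluorescence, at roughly two-thirds of the young value, with secondary-only controls near background. Individual oocytes may overlap, so I'll compare the four mouse means per age.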